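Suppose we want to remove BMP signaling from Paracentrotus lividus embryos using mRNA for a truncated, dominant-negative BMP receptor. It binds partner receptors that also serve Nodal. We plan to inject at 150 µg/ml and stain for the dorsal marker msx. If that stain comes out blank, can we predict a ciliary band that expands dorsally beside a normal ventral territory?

A blank msx stain looks the same whether you have blocked BMP or Nodal. To tell them apart you need chordin, a direct Nodal target on the ventral side.

Consider the inhibitor Smad6. In this species its mRNA mimics BMP knockdown below about 180 µg/ml. Above about 220 µg/ml it suppresses chordin too, and the ciliary band marker onecut/hnf6 covers the ectoderm. Whether our receptor loses selectivity like that is an open question, but if it does, our supposedly normal ventral territory will express the band marker. Those numbers belong to Smad6, so set them aside.

Instead, stain embryos at your working dose beside uninjected siblings. Look at chordin just after swimming blastula, msx at mesenchyme blastula or later, and onecut/hnf6 at gastrula. If chordin and msx both look normal, check your mRNA or inject more, and repeat. If chordin fades, inject less or knock down the BMP receptor Alk3/6 with a morpholino. Once msx disappears with chordin intact, go ahead and predict dorsal expansion.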